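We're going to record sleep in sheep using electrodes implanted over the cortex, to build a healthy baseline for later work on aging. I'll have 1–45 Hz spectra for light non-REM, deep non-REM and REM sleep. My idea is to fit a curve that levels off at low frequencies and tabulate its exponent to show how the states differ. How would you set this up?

Add the frequency of the bend to your table. In human intracranial sleep recordings, the curve's exponent can stay almost level while the bend drops in deep sleep, which is reason to look for the same behavior in sheep.

Fit log10 P(f) = b − log10(k + f^χ) and calculate this knee frequency as k^(1/χ). Fit again with k fixed at zero to get a straight-line exponent, remembering that a lower bend alone can increase it. Compare your states by knee frequency, and print both exponents beside it to see which measures change.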